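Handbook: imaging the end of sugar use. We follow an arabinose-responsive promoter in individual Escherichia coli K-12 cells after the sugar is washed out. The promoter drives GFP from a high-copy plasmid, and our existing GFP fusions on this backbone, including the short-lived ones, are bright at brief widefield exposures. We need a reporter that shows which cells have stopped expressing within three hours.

1. Use the usual ASV version of the ssrA degradation tag, because stable GFP lingers after shutdown. ASV can leave single-copy mNeonGreen almost invisible in Streptococcus pyogenes, where the milder LDD tag suits imaging over hours. Here, short-lived fusions on a high-copy E. coli plasmid are already bright, so that concern does not apply.
2. Image growing cells beside a promoterless control to establish background.
3. Block translation in one sample to calibrate decay.
4. Wash out the arabinose and image hourly, comparing the fading with that calibration.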